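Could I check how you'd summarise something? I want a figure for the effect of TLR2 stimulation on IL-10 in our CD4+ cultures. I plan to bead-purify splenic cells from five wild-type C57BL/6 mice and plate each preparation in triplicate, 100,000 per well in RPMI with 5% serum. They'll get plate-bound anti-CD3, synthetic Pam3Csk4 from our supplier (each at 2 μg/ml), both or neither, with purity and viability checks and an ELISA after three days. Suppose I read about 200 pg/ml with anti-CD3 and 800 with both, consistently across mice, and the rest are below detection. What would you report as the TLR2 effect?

I'd report that the TLR2 agonist Pam3Csk4 raised IL-10 about fourfold in anti-CD3-stimulated CD4+ cultures, from roughly 200 to 800 pg/ml at three days, and gave no detectable IL-10 on its own.

The comparison that matters is both stimuli against anti-CD3 alone, since those wells differ only in the agonist. I'd average each triplicate, calculate the ratio for each mouse, and give the geometric mean with a 95% confidence interval from the five log ratios. Plot the paired values too, so that readers can see the absolute gain of about 600 pg/ml. List the other two conditions as below the detection limit, and state that limit.

I did wonder about the few myeloid cells left after bead purification, because they respond well to TLR2 ligands. But if they were simply making the extra IL-10 in response to Pam3Csk4, you should see it in the agonist-only wells, and those are blank. They could still help the activated T cells, but that would be part of how these cultures respond, which is what you're measuring. Likewise, any extra growth or survival over three days belongs in a figure for IL-10 accumulated per culture. The ligand is synthetic and well defined, so attributing its effect to TLR2 is reasonable.

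So your figure is a fourfold enhancement of anti-CD3-induced IL-10, with n = 5 mice and the purity and viability given alongside.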